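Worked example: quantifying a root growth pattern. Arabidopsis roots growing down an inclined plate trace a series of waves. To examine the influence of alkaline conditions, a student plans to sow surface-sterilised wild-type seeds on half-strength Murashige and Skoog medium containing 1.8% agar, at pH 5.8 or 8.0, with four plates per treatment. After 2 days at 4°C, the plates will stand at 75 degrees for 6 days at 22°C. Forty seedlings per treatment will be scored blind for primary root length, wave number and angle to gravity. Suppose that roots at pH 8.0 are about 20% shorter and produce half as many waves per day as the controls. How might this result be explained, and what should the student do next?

Let's first ask whether slower growth could explain the pattern. If the roots kept their usual rhythm, we would see unchanged waves per day. If they made one wave per fixed distance, we would see 80% as many. We actually have 50%, so waves per millimetre are 0.5 divided by 0.8, or about 63% of the control. Each wave takes twice as long and uses about 1.6 times as much root, assuming similar germination times.

Could the surface be responsible? Waving depends on contact between the tip and the gel, and pH can affect agar strength. But serious weakening mainly comes from heating agar in more acidic conditions than pH 5.8, and at 1.8% both gels should be firm. We would need a large mechanical difference to halve the waving, and firmer inclined agar generally encourages waves. A slightly harder alkaline gel is therefore an unlikely explanation in both size and direction.

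We should also ask whether the plates stay at pH 8.0, since carbon dioxide and root proton release will pull weakly buffered medium downwards. That would tend to shrink the contrast. It affects which pH we attach to the result, but doesn't explain away the difference observed.

So we can reasonably conclude that the alkaline medium suppresses waving beyond its effect on elongation. A plausible explanation is that higher pH around the cell walls alters auxin uptake and the unequal expansion that bends the root, although these measurements don't establish that mechanism. Next, the student should use a buffered pH series, checking surface pH, and take time-lapse images to measure wave period and elongation directly. A 90-degree reorientation test, read alongside the angles already scored, would show whether gravitropic bending is slowed. An auxin reporter and aux1 or pin2 mutants could then probe the role of auxin transport.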